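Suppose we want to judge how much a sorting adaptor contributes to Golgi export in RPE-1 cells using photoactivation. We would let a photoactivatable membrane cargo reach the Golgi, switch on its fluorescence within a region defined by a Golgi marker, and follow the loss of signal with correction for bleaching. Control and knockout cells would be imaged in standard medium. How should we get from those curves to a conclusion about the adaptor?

Measure both genotypes with and without microtubules, because one decay curve gives only total exit. For approximately first-order loss, F(t) = F(0)exp(−kt), so the half-time is ln(2)/k. Here k sums every way out, sorted or otherwise. Equal values of k therefore cannot establish equal export mechanisms.

In HeLa cells, AP-1 adaptor knockout barely changes GPI-anchored cargo exit until microtubules are removed, when it takes 1.5 to 2 times as long as in controls. Should your RPE-1 cells share this behavior, standard imaging would hide the dependence.

Apply 10 µM nocodazole, which depolymerizes microtubules, from four hours before cargo release onward. Give all samples 100 µg/mL cycloheximide at release, activate every stack, and confirm that treated controls export. Calculate k(control)/k(knockout) in each condition, and inspect intact cells for excess tubules.

A student asks, "Why does the defect hide, and does that change what we do?"

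Probably tubules drain cargo along microtubules without proper sorting, although nocodazole could instead increase the need for the adaptor. Either way, a larger ratio shows a role in microtubule-independent export, without measuring its normal share. Run both conditions, and if the ratio grows or tubules abound, report both and examine sorting.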